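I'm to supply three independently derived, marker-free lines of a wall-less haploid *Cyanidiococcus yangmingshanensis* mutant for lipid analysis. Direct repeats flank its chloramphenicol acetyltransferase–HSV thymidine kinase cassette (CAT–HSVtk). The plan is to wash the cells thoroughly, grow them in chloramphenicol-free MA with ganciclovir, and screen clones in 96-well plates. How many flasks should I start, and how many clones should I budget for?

Leftover chloramphenicol could kill the very cells I want, but the washes and fresh medium deal with that.

Any clone budget assumes a degree of enrichment, and mine would be inherited from a selection used in other hosts. A lethal treatment in one genus can be a mild handicap in another. In that case the sample stays dominated by the starting strain, and replication simply repeats the failure.

That applies to ganciclovir here. Whatever makes it effective in *Galdieria* and feeble in CAT–HSVtk *Cyanidiococcus* hasn't been identified, but my marked cells would keep multiplying. I could use whole plates of PCRs without finding one line.

I'll plan on 10 µg/mL 5-fluoro-2′-deoxyuridine instead. Five flasks, each from a separate single-cell isolate, will give me two spares. Alongside them go an untreated mutant culture and wild type with and without drug. Day 7 is my checkpoint, when most treated mutant cells should have died and wild type should be surviving. If not, I'll run twofold dose steps. Outgrowth should come around day 21. Eight clones per flask is my starting guess, to be tested with flanking and cassette-specific primers and for chloramphenicol sensitivity. I'll keep one confirmed clone per flask, since flask-mates may be siblings.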